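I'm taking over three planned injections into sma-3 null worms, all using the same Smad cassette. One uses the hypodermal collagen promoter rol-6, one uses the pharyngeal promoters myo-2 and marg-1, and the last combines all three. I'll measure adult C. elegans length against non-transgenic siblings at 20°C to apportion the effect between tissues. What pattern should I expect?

We're letting one promoter speak for an entire tissue. A weak result then has two readings: either the cells matter little, or the driver supplies them badly. Since rol-6 follows the molts, it may deliver Smad at the wrong moments, though that's only a hypothesis. Any such shortfall would make me undervalue the hypodermis.

I couldn't deduce the actual pattern from that. As a matter of experience, rol-6 alone can give nothing, and the pharyngeal pair a modest gain, while all three can approach native-promoter rescue. Looking only at the first two groups, I'd wrongly award everything to the pharynx.

So the triple injection goes ahead even if rol-6 alone is flat. Its gain over the pharyngeal pair, across several lines, is what would point to a hypodermal contribution. For testing the hypodermis by itself, I'll add elt-3 as my preferred driver, expecting partial rescue, with a native-promoter control for scale. Not every lab sees collagen promoters fail, so I'll compare elt-3 and rol-6 directly, at 96 hours after egg laying and again around 120.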